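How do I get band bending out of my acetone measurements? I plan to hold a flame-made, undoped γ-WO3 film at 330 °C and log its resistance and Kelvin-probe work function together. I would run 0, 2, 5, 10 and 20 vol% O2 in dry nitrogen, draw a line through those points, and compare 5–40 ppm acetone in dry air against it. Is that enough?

Best answer: On this material, dry oxygen gives a non-monotonic relation between resistance and work function, so your slope would depend on which points you picked. Acetone in dry air does give a log-linear relation.

Step oxygen from 20% to zero and back, letting both signals settle. Calibrate with it only if ln R is linear in φ and retraces. If it is non-monotonic, leave it unfitted. Confirm that your acetone series is log-linear and well above probe noise, then fit ln(R/R_air) = Δφ/(mkT) at constant oxygen, referencing both signals to dry air. Since the slope may include more than band bending, report m as apparent.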